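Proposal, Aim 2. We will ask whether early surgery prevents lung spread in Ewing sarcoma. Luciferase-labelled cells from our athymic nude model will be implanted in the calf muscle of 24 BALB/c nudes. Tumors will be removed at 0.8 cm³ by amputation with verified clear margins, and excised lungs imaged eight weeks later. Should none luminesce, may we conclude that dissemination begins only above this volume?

Review. Most readers would ask about tumor left behind at surgery, but the verified margins answer that.

My concern is that the claim rests on silence from a test with two requirements. Cells must arrive, and then multiply enough to be seen. Wherever detection has its own conditions, failing them looks exactly like absence, and does so in every replicate. In mouse olfactory tracing, one reporter barely displays a class of tagged neurons, possibly because it is silenced there, and their pathway seems missing in animal after animal.

Your unseen class would be micrometastases. Moving from athymic to BALB/c nudes can make lung deposits too small to image, probably because growth is slower, without evidently making them rarer. Every lung could be dark with 50–60% of mice affected. You would then describe a safe surgical window that does not exist.

The strain effect has not appeared in all hands, so please test it in about ten untreated mice, ideally with athymic nudes resected at the same volume. Do not count on extra animals or longer follow-up to recover the signal. Rewrite the aim and its sample size around histological incidence, examine evenly spaced H&E sections from every lung, and cut additional levels before calling any negative.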